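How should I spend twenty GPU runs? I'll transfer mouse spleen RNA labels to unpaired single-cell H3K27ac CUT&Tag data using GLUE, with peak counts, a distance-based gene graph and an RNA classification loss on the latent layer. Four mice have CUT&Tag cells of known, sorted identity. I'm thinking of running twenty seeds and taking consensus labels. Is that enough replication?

All twenty runs would share an objective that rewards class separation in the source assay alone. That can systematically misplace cells from the target assay, probably by favoring distinctions that they don't follow. Repetition won't average away a shared bias, so your seeds could agree on wrong CUT&Tag labels and make them look reliable.

With ATAC as the target, this extra loss usually doesn't help, and tends to lower GLUE's accuracy even for shared types. Whether CUT&Tag behaves likewise needs checking.

Spend the runs on five matched seeds at each of four classification weights, one being zero. Label every embedding using 30 nearest RNA neighbors. Select the weight on two sorted mice, then compare it with zero on the other two, scoring CUT&Tag balanced accuracy across shared types. Take your consensus from the five unsupervised runs unless supervision wins by more than the variation among seeds.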